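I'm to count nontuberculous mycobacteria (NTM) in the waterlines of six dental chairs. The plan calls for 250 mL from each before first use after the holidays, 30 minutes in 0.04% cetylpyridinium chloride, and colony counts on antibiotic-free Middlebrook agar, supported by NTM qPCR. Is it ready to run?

I notice that we clean up the sample, then call whatever remains the target. Any leftovers will pad the figure, especially if the target is scarce. Albumin does this to fat cells, persisting through washes and getting measured as cell protein.

My leftovers would be ordinary bacteria from idle tubing, so I might blame the wrong chair. Stagnant, high-background taps can give under 10% NTM among isolates, although cleaner ones give 75% upwards. I suspect dental lines behave similarly. Strong qPCR wouldn't settle it, since NTM and competitors can rise together.

It isn't ready, then. I'll add heterotrophic counts as my warning, and identify a random tenth or more of the colonies by MALDI-TOF. Each chair's report will show the raw count, the count scaled by its own NTM fraction, and the number of isolates analysed.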